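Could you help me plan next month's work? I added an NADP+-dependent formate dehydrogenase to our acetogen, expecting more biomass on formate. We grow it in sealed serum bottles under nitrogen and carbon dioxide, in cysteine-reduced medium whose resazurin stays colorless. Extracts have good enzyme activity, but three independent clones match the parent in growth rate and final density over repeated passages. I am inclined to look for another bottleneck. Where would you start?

I agree that you should look elsewhere. An NADPH enzyme can sometimes conceal its benefit by raising reactive oxygen species in cells that respire oxygen. Findings on that vary among labs, so you would need to test it in any aerobic host. Your bottles, however, are anoxic and reduced. There is no oxygen for electrons to leak to, so an antioxidant comparison has no useful role here.

First, establish whether the enzyme carries flux in living cells. Compare NADPH/NADP+ ratios in rapidly quenched samples, and follow up with isotope tracing. Activity in an extract demonstrates capacity only, and the native enzymes may already meet demand.

Second, examine ATP supply. Acetogens conserve very little energy per formate, so I would rank this as the likeliest limit. Measure formate consumed, acetate formed and dry weight, and compare the yield with your predicted ATP budget.

Third, probe assimilation by supplementing both strains with amino acids, remembering that these spare ATP and NADPH too.

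If the enzyme carries flux and yield remains unchanged, shelve the construct and work on whichever limit those measurements support.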